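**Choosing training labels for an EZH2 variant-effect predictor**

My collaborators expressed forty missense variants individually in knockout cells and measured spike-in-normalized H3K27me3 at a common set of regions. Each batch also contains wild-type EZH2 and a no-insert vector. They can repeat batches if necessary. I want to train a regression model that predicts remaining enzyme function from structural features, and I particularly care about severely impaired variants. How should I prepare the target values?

**Best answer**

Ask for batches that include a catalytically dead rescue, for example Y731F after checking isoform numbering. Then label each variant within its own replicate:

y = (S_variant − S_dead)/(S_WT − S_dead), where S is your normalized signal.

It is tempting to use the no-insert sample as the floor. However, EZH1 protein can increase when EZH2 is absent and decline once EZH2 is supplied, regardless of catalytic ability. That sample seems to benefit from compensation that the rescued cells have lost. Using it biases labels downward, most strongly at the impaired end you care about. If it hypothetically sat at 0.25 on the proper scale, a variant at 0.25 would be labeled zero and an inactive one about −0.33. Cross-validation would not expose this, because held-out labels share the error.

Require matched expression and normal complex assembly, including for the dead control. Flag variants that fail, since lingering EZH1 may masquerade as catalysis.

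The mechanism is inferred from correlation in one cell line. Have your collaborators blot EZH1, and calculate y for no-insert cells. If that is zero, either floor works.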